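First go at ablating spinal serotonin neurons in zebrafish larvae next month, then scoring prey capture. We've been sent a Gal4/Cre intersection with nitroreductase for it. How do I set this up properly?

Start by confirming that the intersection spares the raphe and other brain serotonin neurons, which can also affect hunting.

1. Cross the fish now for a pilot, and sort larvae by fluorescence. Avoid PTU, which affects vision.
2. Ask which nitroreductase you have. Older versions typically need 5 to 10 mM metronidazole, and NTR 2.0 about 1 mM or less. Treat with fresh drug for 24 hours from 4 dpf, shielded from light.
3. Include positive and negative siblings, each with drug and vehicle.
4. Wash, allow a day or two of recovery, and confirm loss by imaging and serotonin staining.
5. Film about 25 larvae per group individually with counted paramecia, scoring blind.

Measure spontaneous swimming and eye convergence too, to separate poor movement from reduced hunting.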